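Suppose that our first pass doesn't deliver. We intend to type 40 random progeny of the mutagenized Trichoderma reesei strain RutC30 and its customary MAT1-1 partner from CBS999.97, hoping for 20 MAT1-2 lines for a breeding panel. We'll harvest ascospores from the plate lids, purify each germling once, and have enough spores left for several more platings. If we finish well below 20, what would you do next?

Before changing the technique, I would question the expectation. You are sampling at the far end of a survival test, with one parent whose genome has been heavily disrupted. In that setting, offspring of some genotypes may never grow, and neighbouring alleles disappear with them. More careful randomisation can't help, because the loss comes before the choice.

For your pair, it is MAT1-2 that runs low, at a little over one in four. Lethal combinations of rearranged chromosomes are probably responsible, but that remains unproven. Around 11 lines from 40 would thus be a normal outcome, and you could lose weeks remaking a perfectly good cross. Screening for strong secretors first is no rescue either. Their reported MAT1-2 bias only lifts that low baseline to about a third, and it would change the character of your panel.

Go back to the same spores and isolate more, replacing one half with the whole-population frequency for these parents, 0.27. If you are ten lines short, you need about 37 further isolates on average, 56 for 95% assurance, or 69 if you allow for a fraction as low as 0.22. Divide by your establishment rate, and pick all the germlings on each plate so that growth speed adds no further skew. Better still, avoid the second pass by establishing 100 isolates at the outset, or 123 to be cautious.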